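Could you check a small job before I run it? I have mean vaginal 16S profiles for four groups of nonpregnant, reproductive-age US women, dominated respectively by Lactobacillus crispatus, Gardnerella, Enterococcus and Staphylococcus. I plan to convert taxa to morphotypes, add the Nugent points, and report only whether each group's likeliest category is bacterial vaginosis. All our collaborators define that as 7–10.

Differing cutoffs often spoil such tables, but your collaborators share one. You are also applying a scale to organisms it wasn't designed for, where its rules can mispredict real readings. Enterococcus- and Staphylococcus-dominated communities work out at 4–6 on paper, yet most often score 0–3 on slides, for unknown reasons.

That shift can mislead only if your answer distinguishes low from intermediate. Yours doesn't: both fall below 7, so those two groups get the same label either way. The arithmetic also generally works for your other two groups.

Run it as planned. Report bacterial vaginosis as the likeliest category for the Gardnerella group, and as not the likeliest for the other three.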